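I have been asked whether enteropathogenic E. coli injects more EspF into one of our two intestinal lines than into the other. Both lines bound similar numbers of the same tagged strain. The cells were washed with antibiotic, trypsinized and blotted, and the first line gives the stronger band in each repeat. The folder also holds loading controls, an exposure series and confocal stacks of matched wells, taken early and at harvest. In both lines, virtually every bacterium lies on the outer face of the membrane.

What else could make that band stronger? Trypsin removes exposed protein, but it spares effector held in, or secreted by, bacteria that have entered the cell. When one line takes up more bacteria, it can give a heavier band despite equal binding, and I would then need separate internal and external counts to interpret it.

Here the stacks already show where the bacteria are. They cover both lines under the blot's conditions, and there is essentially no internal population to contribute signal. The usual reading applies, and I need no further experiment.

I will choose an unsaturated exposure, subtract background, and divide each EspF band by its host loading control. Then I will calculate the ratio of the first line to the second within each repeat and summarize those ratios with their spread. Binding was similar, so it needs no adjustment.

My report will say that the first line contains more protected EspF at comparable binding, consistent with greater injection by this strain under these conditions.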